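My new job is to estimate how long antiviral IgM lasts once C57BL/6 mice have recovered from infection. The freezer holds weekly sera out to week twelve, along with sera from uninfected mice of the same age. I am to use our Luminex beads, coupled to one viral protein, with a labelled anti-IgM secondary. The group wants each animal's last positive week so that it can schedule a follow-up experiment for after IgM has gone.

My whole estimate rests on the faint tail of the response, which is exactly what unheated mouse serum hides on beads. Active complement pulls signals down roughly two- to tenfold at 1:20. Fading IgM would drop under the cutoff early, and we would schedule the follow-up while it was still present. A peak bleed used as a control would stay positive and give me no warning.

Could I dilute past the interference? That works for abundant IgG, but weak IgM stays undetectable in unheated serum from 1:20 through 1:160.

I will therefore heat aliquots once, at 56°C for 30 minutes, and test at 1:20. The uninfected sera get the same heating and dilution and supply the IgM cutoff. Our old cutoff won't do, because heating raises it, and false positives would stretch the duration.

Labs differ in their results here, so my first plate will hold late bleeds and negatives, both heated at 1:20 and prepared our usual way. If heating separates them better, our routine is losing sensitivity. I will take the last positive weeks from the heated series.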